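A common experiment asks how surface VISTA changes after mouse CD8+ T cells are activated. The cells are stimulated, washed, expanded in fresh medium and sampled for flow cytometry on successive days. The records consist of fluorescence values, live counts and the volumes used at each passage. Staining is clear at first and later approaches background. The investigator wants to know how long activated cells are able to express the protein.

Each fluorescence value arises from two histories: time since stimulation and recent cell density. Activated cells can express VISTA for over two weeks. However, reseeding below about 3 × 10⁶/mL removes it from the surface within a day, whereas crowded cells hold it for at least three days. Routine passage to 0.5–1 × 10⁶/mL changes density as time advances, so a plot against time alone wrongly credits the decline to activation.

To isolate time, density must stay high. For N live cells in V mL, we require N/V ≥ 3 × 10⁶, which gives V ≤ N/(3 × 10⁶) at every reseeding. A 200 µL well in a 96-well plate thus needs at least 6 × 10⁵ cells. Adding medium raises V, so feeding must be by partial exchange.

The threshold rests on one laboratory's work, and its mechanism is unknown. Locate yours by seeding 0.5, 1, 2, 3 and 5 × 10⁶/mL and staining against an isotype beforehand, at 24 hours and at the endpoint. Run the time course at the lowest density that maintains staining and viability.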